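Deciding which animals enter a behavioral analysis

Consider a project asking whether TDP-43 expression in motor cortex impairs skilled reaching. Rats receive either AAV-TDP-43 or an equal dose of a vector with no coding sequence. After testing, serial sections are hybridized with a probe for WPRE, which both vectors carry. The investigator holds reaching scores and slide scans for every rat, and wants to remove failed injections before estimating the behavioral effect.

Base inclusion on where the label lies. A shared intensity cutoff would tend to discard well-injected controls, leaving a small, selected comparison group that could distort the reaching effect.

The reason is that transcripts without an open reading frame tend to appear as faint puncta, whereas coding transcripts fill cells. Nuclear retention or faster decay is the likely cause. The coding group can remain darker even when it has lost neurons or received less vector.

Using pilot sections and uninjected cortex, choose a threshold that captures isolated puncta. With reaching scores concealed, outline the territory containing labeled cells in each section. Divide its summed area within motor cortex by the total motor cortex area, and apply one coverage criterion to both groups. Avoid positive-pixel area, which rewards cell filling. Absent or misplaced labeling suggests an injection or assay failure.

The expected difference rests on narrow evidence, and coverage is a reasoned safeguard that has not been validated. A quantitative claim of equal delivery needs vector DNA measured in tissue collected before degeneration.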